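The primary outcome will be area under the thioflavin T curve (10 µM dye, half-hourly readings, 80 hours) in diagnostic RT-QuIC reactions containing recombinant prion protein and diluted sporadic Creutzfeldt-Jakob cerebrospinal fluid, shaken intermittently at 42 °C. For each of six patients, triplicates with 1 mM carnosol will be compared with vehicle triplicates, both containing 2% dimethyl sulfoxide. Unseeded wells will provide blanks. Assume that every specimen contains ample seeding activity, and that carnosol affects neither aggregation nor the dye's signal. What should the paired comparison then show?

What produces the signal here? Thioflavin T brightens when it binds amyloid, nearly all of which will be made from the recombinant substrate. The area under the curve therefore reflects how early aggregation starts and how high the fluorescence climbs. With ample seed, I expect a lag, a rise and a plateau in both arms.

Could the dimethyl sulfoxide distort that? It can influence protein stability and nucleation, but both arms contain the same 2%, so any shift is shared. To spoil the comparison, it would have to nearly abolish seeded amplification or cause widespread spontaneous conversion. Neither seems likely at this concentration, and the vehicle curves and unseeded wells would expose them.

I would ordinarily also wonder whether 1 mM carnosol, at a hundredfold excess over the dye, could absorb light, precipitate or displace the dye, imitating inhibition. The stated assumption excludes those effects, although an actual reduction would need checking by adding carnosol to finished fibrils. That leaves nothing to push the carnosol wells consistently in one direction. Individual wells will still differ in lag and plateau, but ample seeding makes outright failures uncommon, and pairing removes much of the variation between patients.

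I therefore expect no systematic difference. Both arms should give clearly positive curves above the blanks, and the six within-patient differences in mean area should scatter around zero, with carnosol-to-vehicle ratios near one. Some patients will fall a little above and others below, and the confidence interval for the paired difference should ordinarily include zero.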